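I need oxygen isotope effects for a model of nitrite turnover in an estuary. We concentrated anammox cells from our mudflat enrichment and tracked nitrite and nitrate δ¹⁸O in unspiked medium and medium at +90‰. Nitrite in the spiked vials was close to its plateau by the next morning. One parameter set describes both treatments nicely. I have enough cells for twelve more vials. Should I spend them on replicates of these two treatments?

Spend them on four waters instead: three vials each at natural abundance, +25, +55 and +110‰. That overnight plateau suggests fast oxygen exchange with water. Under those conditions, apparent isotope effects can shift with enrichment, and your shared parameter set may be a biased compromise.

Estimate parameters vial by vial and look for trends with water δ¹⁸O. Check nitrate's combined term, ⅔εoxidation + ⅓εwater, too. A shared fit is justified only if everything holds steady. If drift persists, use the near-natural values for your estuary, recognising that they may also be biased, and test sensitivity across the whole range.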